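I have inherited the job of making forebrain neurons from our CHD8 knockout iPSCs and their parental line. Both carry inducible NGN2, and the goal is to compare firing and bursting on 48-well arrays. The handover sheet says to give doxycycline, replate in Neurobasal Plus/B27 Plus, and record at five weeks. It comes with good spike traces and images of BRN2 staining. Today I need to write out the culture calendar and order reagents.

I must keep Plus medium off these cells until a week after replating. New NGN2 neurons still respond to positional signals, and early Plus drives them posterior even if I pattern them well. Retinoids are the unconfirmed suspect. The handover data cannot reassure me, because posterior neurons spike too and unpatterned ones express BRN2.

Fixing the medium will not create forebrain identity by itself, so patterning goes ahead of doxycycline. My calendar will run as follows.

1. I will pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, starting in E6 and moving to N2B27 after one day. I won't substitute XAV939, which lets neural crest through. I want PAX6 and FOXG1 with little SOX10 before continuing.
2. After washing, I will induce with 2 µg/mL doxycycline for two days.
3. On replating day, my day zero, I will spot 30,000 cells with dilute Matrigel onto each well's PEI-coated electrodes. The medium must be standard Neurobasal with B27 minus vitamin A, containing our maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097.
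4. On day two, I will exchange 70% with that same medium.
5. On day five, the cells get one hour of 1 µg/mL mitomycin C, then a complete change into retinoid-free medium with 100 nM RO4929097.
6. On day seven, I can finally move to Neurobasal Plus/B27 Plus, with half changes every four to five days.

At day fourteen, I expect around 80% staining for FOXG1 and for TBR1, with low HOXA1 and PRPH. Only a handful of lines support this schedule, so I will include sister wells that get Plus at once, late or never. Even then, "telencephalic" is a safer label than "cortical."

Without astrocytes, spikes should begin at about two and a half weeks. Five weeks may fall before the plateau, so I will book the recorder through week seven.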